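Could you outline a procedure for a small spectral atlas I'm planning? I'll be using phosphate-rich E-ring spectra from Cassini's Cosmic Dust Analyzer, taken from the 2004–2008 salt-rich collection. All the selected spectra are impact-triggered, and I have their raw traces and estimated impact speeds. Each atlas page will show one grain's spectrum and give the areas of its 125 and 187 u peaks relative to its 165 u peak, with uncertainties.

Ordinary peak integration will do this job. Trigger mode becomes an issue when you count how common phosphate-rich grains are, since recognized ones are concentrated in impact-triggered recordings and their share depends on which spectra go into the denominator. Each of your ratios compares two peaks in a single recording, so the makeup of the wider collection never enters it.

1. Calibrate each trace using the 23 and 63 u lines, both of which your recordings contain. Use t = t₀ + a√m, where t is flight time and m is mass, and solve for t₀ and a.
2. Locate the peaks at 125, 165 and 187 u, allowing ±1 u.
3. Estimate the baseline from quiet stretches on either side of each peak and subtract it.
4. Integrate each peak over flight time, using the same rule for the limits throughout. Mark any peak that is clipped or blended with a neighbor.
5. Estimate the noise uncertainty of each area from the scatter of integrals over equally wide, peak-free windows nearby.
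6. Calculate each ratio as R = A/B, where A is the 125 or 187 u area and B is the 165 u area from the same trace.
7. For well-detected peaks with independent errors, calculate the uncertainty as R√[(σA/A)² + (σB/B)²], where σA and σB are the area uncertainties.
8. Plot the calibrated spectrum with the baseline and integration limits drawn in, so that a reader can reproduce the areas.

Put the event identifier, impact speed and recording mode in each caption, and print the two ratios with their uncertainties beneath the plot, just as you calculated them.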